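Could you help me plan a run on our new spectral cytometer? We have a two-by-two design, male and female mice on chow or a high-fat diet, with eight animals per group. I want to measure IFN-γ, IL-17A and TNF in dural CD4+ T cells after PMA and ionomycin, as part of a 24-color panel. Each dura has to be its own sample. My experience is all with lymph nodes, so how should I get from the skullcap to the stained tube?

Your lymph node routine would have you make a suspension and then stimulate it. In mouse dura, however, immune cell viability is substantially better when the tissue is stimulated whole and digested afterwards. The order is probably responsible, though that isn't established. All of this happens before acquisition, so it matters just as much on a spectral instrument. Settle it before using your 32 mice.

1. Take a few matched spare duras and assign them to the two orders. Run them on the same day with identical reagents, including unstimulated controls for each order.
2. For the whole-tissue arm, dissect the dura from the skullcap and incubate it for 4 hours at 37°C and 5% CO₂. Use RPMI with 10% fetal calf serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and GolgiPlug or monensin at 1:1,000.
3. Save the medium. Digest the tissue for 30 minutes at 37°C in 1 mL RPMI with 2% fetal calf serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I.
4. Pool the cells from the saved medium with the digest, so that you keep any that left the tissue.
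5. For the other arm, digest first, wash, and stimulate the suspension under the same conditions.
6. Stain both arms with a fixable viability dye and surface antibodies, then fix, permeabilize and stain for cytokines. Add counting beads before acquisition.
7. Calculate live CD4+ cells per dura as live CD4+ events × beads added ÷ bead events, and compare the signal for each cytokine.

Give the last step the most weight, because percent viability can rise merely through the loss of dead cells. If whole tissue yields more live CD4+ cells with at least equal signal, use it for all four groups. If the arms are similar, pick either, and if the suspension wins, digest first.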